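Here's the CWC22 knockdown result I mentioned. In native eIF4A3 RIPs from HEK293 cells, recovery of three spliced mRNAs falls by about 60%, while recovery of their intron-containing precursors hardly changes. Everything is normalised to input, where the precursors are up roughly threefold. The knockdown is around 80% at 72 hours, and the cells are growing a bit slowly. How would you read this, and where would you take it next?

My reading is that CWC22 depletion impairs splicing and leaves less eIF4A3 on the mRNA that does get spliced. That fits its known roles in activating the spliceosome and delivering eIF4A3. Because you normalise to input, lower mRNA abundance alone doesn't explain the 60% drop. The flat precursor recovery is less informative, since unspliced RNA should carry little EJC and may simply be at background. Compare it with IgG and an intronless transcript before interpreting it.

The main uncertainty is whether this is a direct loading defect. With splicing inhibited for days, the mRNA pool may be older and more heavily translated, and translation strips off EJCs. Slow growth adds room for indirect effects. First, blot inputs and IPs for eIF4A3, MAGOH and Y14 to exclude reduced protein or poorer pulldown. Then repeat at 48 hours, with three biological replicates and a second siRNA.

The most decisive experiment is a rescue with siRNA-resistant CWC22, comparing wild type with a published MIF4G mutant defective in eIF4A3 binding, at near-endogenous levels. If both restore splicing but only wild type restores mRNA recovery, you have separated loading from splicing. Confirm the mutant's loss of binding by co-IP. If it fails to rescue splicing too, the comparison won't settle the question.

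In that case, look at newly made mRNA, using a 30 to 60 minute 4-thiouridine pulse or an inducible reporter. Nuclear RIP is a simpler, though less clean, alternative. I'd include a partial splicing block with pladienolide B, titrated to similar precursor accumulation, to see whether poor splicing alone reproduces the drop. A parallel Y14 or MAGOH RIP would show whether the whole core is lost.

Use junction-spanning primers and minus-RT controls throughout, and look at the raw input values too, as your usual spliced reference genes may shift in this knockdown.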